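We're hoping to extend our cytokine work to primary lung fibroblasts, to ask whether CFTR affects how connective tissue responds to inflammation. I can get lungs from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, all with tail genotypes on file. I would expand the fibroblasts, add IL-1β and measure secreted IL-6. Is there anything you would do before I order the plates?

I would find out whether those fibroblasts express human CFTR. In this strain, the supposedly intestine-specific transgene is expressed in cultured bone marrow-derived macrophages, and apparently in alveolar macrophages. That doesn't establish expression in fibroblasts, but it means a tail genotype can't assure you that they lack CFTR. If they have it, normal IL-6 release would not show that they can do without it.

Collect RNA from both genotypes at the passage you will stimulate, and digest it with DNase. Run parallel RT-PCRs with primers that pick up CFTR from either species, since a mouse-specific pair would miss the transgene. Sequence any products. Human sequence in the knockout culture indicates expression, provided that omitting reverse transcriptase gives no product.

If your cells prove to lack both mouse and human CFTR, the strain is a reasonable source and you can proceed. If the human transcript turns up, try fibroblasts from a few CF mice with no rescue transgene, keeping numbers low because full knockouts often succumb to bowel obstruction. Order the primers first, and let that result choose your donors.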